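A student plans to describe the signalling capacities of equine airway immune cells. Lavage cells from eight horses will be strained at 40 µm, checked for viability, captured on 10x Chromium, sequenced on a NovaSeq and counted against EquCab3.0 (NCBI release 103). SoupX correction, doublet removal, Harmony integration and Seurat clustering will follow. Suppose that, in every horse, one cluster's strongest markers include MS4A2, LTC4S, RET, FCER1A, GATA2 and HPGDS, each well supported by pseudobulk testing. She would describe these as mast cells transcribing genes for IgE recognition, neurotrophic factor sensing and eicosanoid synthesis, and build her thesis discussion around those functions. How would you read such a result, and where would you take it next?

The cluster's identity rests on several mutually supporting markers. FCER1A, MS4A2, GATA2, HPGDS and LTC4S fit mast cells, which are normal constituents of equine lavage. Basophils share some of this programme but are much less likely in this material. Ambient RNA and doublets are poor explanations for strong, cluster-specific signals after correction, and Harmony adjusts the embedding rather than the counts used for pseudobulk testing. Does every marker fit that identity? IgE recognition and eicosanoid synthesis each rest on two familiar mast cell genes. Neurotrophic sensing rests on RET alone, a surprising gene to rank so highly, while tryptase, usually among the most abundant mast cell transcripts, is not mentioned. Horse gene names are largely assigned automatically, so one possible explanation for both oddities is that a tryptase locus carries the name RET. Such an error would recur in all eight horses and pass pseudobulk testing, because every sample uses the same reference.

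She can describe mast cells transcribing genes for IgE recognition and eicosanoid synthesis, but should withhold the neurotrophic reading until she has extracted the protein encoded by the counted locus and aligned it against human proteins. True RET is a kinase of about 1,100 residues, whereas tryptase has about 275 and a histidine, aspartate and serine catalytic triad. If it matches tryptase, she should relabel it and drop that theme.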